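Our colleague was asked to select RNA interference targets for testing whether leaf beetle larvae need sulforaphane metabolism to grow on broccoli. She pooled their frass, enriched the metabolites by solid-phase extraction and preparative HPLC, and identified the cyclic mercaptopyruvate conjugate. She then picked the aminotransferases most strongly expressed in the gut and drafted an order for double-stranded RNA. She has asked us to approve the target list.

The order should wait, because the list may cover the wrong enzyme family. Her workup can turn a 4-amino metabolite into the hydroxy compound she isolated. That precursor keeps cysteine's nitrogen, suggesting oxidation to an imine and ring closure. An ineffective aminotransferase knockdown would then say little about whether larvae need the pathway.

She should first inject fresh crude frass extract, with a precursor-free diet control, and look for [M−H]− 295.025 eluting ahead of 296.009 on reversed phase. Reanalysis after each cleanup stage will show whether the first gives way to the second.

Next she should feed the [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton gain in the amino form, against three in the hydroxy form, demonstrates nitrogen retention. Both will appear at nominal 299 and must be assigned by retention time.

Retention would move amino-group oxidizing enzymes, including L-amino acid oxidases, up her list, pending gut extract tests for oxygen and keto acid dependence. Her original list stands if turnover requires a keto acid and even fresh samples and brief incubations lack the amino form. Oxidation remains a proposal from one beetle species, and transamination might accompany it.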